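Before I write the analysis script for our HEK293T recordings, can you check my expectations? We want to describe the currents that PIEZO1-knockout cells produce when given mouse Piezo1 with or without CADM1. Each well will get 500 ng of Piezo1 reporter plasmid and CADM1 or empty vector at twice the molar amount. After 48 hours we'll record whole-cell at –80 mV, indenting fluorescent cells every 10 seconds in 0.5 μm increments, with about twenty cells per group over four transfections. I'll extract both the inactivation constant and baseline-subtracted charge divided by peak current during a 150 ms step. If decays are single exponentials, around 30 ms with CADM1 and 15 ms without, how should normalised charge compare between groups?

I start by integrating a single exponential. Charge is the peak current multiplied by τ(1 − exp(−T/τ)), so dividing by the peak removes amplitude and leaves a quantity in milliseconds. With T at 150 ms, I get 29.8 ms for a 30 ms decay and 15.0 ms for a 15 ms decay. The finite window loses less than 1% of the slower current's charge, which is negligible.

Could current outside that ideal decay matter? A linear rise lasting a few milliseconds would add roughly 1–2 ms to both values, reducing the ratio only slightly. A plateau at 5% of peak would add about 6–7 ms, but that would be visible in the traces and does not apply if they decay to baseline as you suppose.

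I also wonder whether overexpression could force an interaction that is absent at native levels. That would limit a physiological claim, but your aim is to describe these transfected cells, and it cannot change the relationship between a current's decay and its integral.

So I expect normalised charge to be about twice as large with CADM1, approximately 30 ms versus 15 ms, regardless of differences in peak amplitude. In the script, I would subtract the pre-stimulus baseline, keep charge and peak signs consistent, and multiply pC/pA by 1,000 to obtain milliseconds. If you integrate from the peak, use the remaining step duration as T. Agreement with the fitted constant is a useful check on the fit, although both numbers describe the same slowing.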